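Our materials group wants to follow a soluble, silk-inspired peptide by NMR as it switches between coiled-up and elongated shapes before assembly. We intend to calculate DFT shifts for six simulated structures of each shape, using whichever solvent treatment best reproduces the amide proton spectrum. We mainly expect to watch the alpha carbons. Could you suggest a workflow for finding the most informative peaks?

Choosing solvent by amide proton agreement could cost you the contrast you want. In a disordered, proline-rich peptide with about five snapshots each of very compact and very extended states, explicit waters improve that agreement but remove most of the separation. Your material may be affected too, and experience differs among laboratories, so build in a test.

Begin with UCBShift-X or SPARTA+, which are far quicker than DFT and, in the proline-rich case, discriminate better. For each nucleus, divide the difference between the two means by the pooled standard deviation. Look beyond alpha carbons, because atom type is an unreliable guide.

If you need DFT for additional nuclei, name several test residues before seeing its results. Calculate the same structures in COSMO continuum at a dielectric constant of 78.4, both bare and with waters within 4 Å. If neither treatment distinguishes the shapes, test other residues. Retain waters where useful separation holds or grows, and omit them if it consistently shrinks. Then screen the whole peptide and follow the peaks scoring above 3.29.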